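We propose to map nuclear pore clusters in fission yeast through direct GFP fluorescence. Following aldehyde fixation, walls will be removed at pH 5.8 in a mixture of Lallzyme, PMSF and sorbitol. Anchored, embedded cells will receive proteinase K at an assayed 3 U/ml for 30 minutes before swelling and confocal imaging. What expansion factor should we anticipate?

Review: The proposal pairs a deliberately sparing digestion with inhibition of an earlier reagent's stray activity. Successive treatments of one substrate add up, so even a minor contribution can decide whether the total suffices.

Here PMSF would suppress the protease in Lallzyme, leaving proteinase K to soften the cells alone. I would anticipate two- to threefold expansion at best, with some cells distorted or unchanged, although the evidence comes from one laboratory. Separate clusters would blur together and appear fewer.

That protease apparently supplies a necessary share of homogenization, so the authors should delete PMSF. To conserve GFP, they should specify that no detergent precedes wall removal and that the gel contains 0.05% fresh glutathione. They can then reasonably expect about fivefold expansion, to be confirmed from both cell width and nuclear diameter.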